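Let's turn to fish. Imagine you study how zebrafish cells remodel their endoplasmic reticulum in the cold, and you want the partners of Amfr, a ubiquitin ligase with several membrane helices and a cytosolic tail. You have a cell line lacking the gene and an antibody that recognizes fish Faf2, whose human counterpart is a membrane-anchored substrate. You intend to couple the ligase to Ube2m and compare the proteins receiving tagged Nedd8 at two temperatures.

How much of the ligase would you keep? If you said everything but the RING, you could spend months on a protein that is expressed and does almost nothing. And you might have passed over the useful part, because the CUE domain is described as binding ubiquitin. In the human ligase, that little soluble piece can direct labeling of a substrate anchored in the membrane.

So clone three RING-free fusions: CUE, CUE continuing through the E2-binding G2BR region, and your long version. Put each into the null cells with tagged Nedd8, and give another dish unfused Amfr. Confirm expression. Then look for a stronger smear of Nedd8 conjugates and for modified Faf2. Only a fusion showing both goes into your temperature experiment, and take two if you can.

I can't tell you that the human ranking carries over to fish. Its basis is thin, and your blots are the check. Remember too that CUE may collect other ligases' substrates and miss those recognized within the bilayer, so confirm candidates using whole Amfr.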